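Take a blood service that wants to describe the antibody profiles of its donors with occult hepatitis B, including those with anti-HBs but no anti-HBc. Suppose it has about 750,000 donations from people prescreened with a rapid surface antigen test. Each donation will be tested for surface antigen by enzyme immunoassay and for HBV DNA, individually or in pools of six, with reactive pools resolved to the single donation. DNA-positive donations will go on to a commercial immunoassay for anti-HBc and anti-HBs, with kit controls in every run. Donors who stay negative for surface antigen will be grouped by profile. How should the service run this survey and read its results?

If I imagine the anti-HBs-only group proving wrong despite good kit controls, I first suspect the serology. Could the assay miss anti-HBc or invent anti-HBs? Weak anti-HBc can fall below the cutoff, but it is usually strong and durable after infection, and modern assays are sensitive. False anti-HBs is uncommon and mostly borderline. Erasing the group would require errors in nearly every member, whereas I would expect a few reclassifications. The profile is also biologically plausible, particularly in vaccinated people.

Working further back, I reach the DNA result. Even one false positive per 100,000 donations would give seven or eight cases, and vaccinated donors among them would have exactly this profile. Resolving pools already provides a second reaction, so single unrepeated positives need the most care. An early infection could also precede anti-HBc, which only a later sample would show.

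I would run the survey as planned, confirming DNA from a fresh aliquot, retesting borderline antibodies, and obtaining vaccination histories and samples a few months later. I would report all four antibody profiles, separating acute infections and noting that pooling misses some low viral loads. I expect most occult infections to carry anti-HBc, and would read a small, confirmed anti-HBs-only group as real.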